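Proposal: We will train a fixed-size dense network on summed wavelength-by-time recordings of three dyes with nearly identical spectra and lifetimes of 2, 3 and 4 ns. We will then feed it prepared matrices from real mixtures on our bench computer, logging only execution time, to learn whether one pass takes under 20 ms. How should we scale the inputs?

Review: Training on artificial sums and running on real samples invites errors that further artificial tests would conceal. With dyes like these, scaling the matrix as a whole retains slight spectral differences, which the network probably learns and real mixtures may not reproduce. The reported fractions could well be badly biased.

For that to mislead anyone, however, someone must use the fractions, and you are logging only time. A dense network of fixed size performs the same operations whether its answer is right or wrong. Divide each matrix by its maximum in the usual way, time repeated passes, and compare them with your 20 ms limit.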